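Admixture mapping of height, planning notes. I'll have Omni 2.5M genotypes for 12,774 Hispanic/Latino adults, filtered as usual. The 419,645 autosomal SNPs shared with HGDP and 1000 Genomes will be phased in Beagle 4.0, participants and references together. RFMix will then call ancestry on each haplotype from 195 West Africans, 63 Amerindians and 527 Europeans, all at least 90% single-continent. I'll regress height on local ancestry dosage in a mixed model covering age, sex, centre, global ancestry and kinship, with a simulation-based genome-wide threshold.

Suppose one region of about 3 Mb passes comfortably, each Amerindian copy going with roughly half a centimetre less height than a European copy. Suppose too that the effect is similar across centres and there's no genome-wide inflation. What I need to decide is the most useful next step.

My first question is whether 63 Amerindian references are enough, since a thin panel could send Amerindian segments to other continents. Roughly 10 to 15 generations of admixture leave tracts of around 10 Mb. At one marker per 7 kb, each holds over a thousand SNPs, and 126 reference haplotypes should capture the large continental frequency differences. I'd expect errors of a few percent, mostly at tract edges. These would slightly shrink the effect, whereas creating one would require errors that track height at this locus after adjustment for global ancestry.

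Is the size believable? With a residual height SD of roughly 6 cm and a dosage SD near 0.55, I get a standard error of about 0.1 cm. Half a centimetre is five standard errors, credible though probably somewhat inflated by selection. Consistency across centres and no inflation argue against residual stratification.

What runs out is resolution. The tracts are longer than the peak, so better ancestry calls would barely narrow it. The full array has roughly 2,000 SNPs there, against about 430 used for calling.

I'd therefore treat the signal as real and fine-map it. I'd impute the region from the full genotypes using a panel rich in Amerindian haplotypes, test variants and known height loci, and add the best candidates to the local ancestry model. A variant differing in frequency by 0.5 between ancestries would need about 1 cm per allele to explain the peak. I'd prioritise those that abolish the ancestry effect, then replicate them independently.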